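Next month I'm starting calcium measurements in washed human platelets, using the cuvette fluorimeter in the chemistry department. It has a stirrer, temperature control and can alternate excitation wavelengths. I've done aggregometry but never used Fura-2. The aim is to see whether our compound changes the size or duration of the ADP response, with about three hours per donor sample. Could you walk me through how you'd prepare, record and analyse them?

I'd run paired vehicle and compound cuvettes, recording 340/380 nm excitation at 510 nm emission.

- Load platelet-rich plasma with 2 to 4 µM Fura-2 AM for 45 minutes at 37 °C. Wash with prostacyclin and apyrase, which limits ADP desensitisation.
- Resuspend at 2 × 10⁸/mL in HEPES-Tyrode's with low apyrase, and rest for 30 minutes at room temperature.
- Stir at 37 °C in UV-transparent cuvettes, add 1 mM calcium, record a minute's baseline, then add 10 µM ADP and follow for three minutes. Alternate treatment order, because dye leaks.
- Subtract unloaded platelet fluorescence, then compare peak rise, area and half-decay time, paired by donor. For concentrations, calibrate with Triton, then alkaline EGTA.

Check your compound's own fluorescence first, and add tirofiban throughout if aggregation disturbs the traces.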